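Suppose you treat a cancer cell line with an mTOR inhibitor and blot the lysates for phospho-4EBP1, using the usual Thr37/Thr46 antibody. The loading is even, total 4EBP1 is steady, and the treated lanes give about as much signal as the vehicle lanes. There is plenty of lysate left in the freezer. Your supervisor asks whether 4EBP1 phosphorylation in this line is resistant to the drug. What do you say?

You cannot tell yet. That antibody binds molecules carrying either phosphate or both, so the double form can fall while the single form rises, leaving the band flat. Digest your lysates, add equal amounts of heavy-isotope peptide standards for each form to every digest, and capture the peptides with the same antibody. Mass spectrometry separates the forms by 79.97 Da. For each, divide the treated endogenous/standard ratio by the vehicle's, then by the fold change in total 4EBP1. Report both results. If the double form falls, these sites responded.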